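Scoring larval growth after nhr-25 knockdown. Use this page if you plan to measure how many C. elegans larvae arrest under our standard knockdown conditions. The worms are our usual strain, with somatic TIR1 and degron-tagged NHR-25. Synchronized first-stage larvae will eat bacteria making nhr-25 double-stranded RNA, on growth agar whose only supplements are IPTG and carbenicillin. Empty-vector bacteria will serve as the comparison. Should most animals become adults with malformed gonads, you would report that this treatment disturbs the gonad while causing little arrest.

This strain needs special handling when auxin is used to make TIR1 destroy the tagged protein. In larvae with TIR1 throughout the soma, depleting NHR-25 with the auxin IAA at 4 mM arrests the majority, while the auxin K-NAA at that dose arrests none. A mild result from either compound alone is then a reason to run both.

The plates on this page contain no auxin. Knockdown comes from RNA interference, which acts on the messenger RNA and makes no use of TIR1 or the degron. The choice between auxins cannot affect the result, so follow the normal feeding protocol.

1. Grow the nhr-25 clone and the empty-vector bacteria in parallel with antibiotic selection. This maintains the plasmids and gives comparable food.
2. Seed both onto the same batch of IPTG and carbenicillin agar, and leave them overnight at room temperature. IPTG induces production of the double-stranded RNA.
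3. Add at least 100 synchronized first-stage larvae per condition. A common starting age keeps young animals from being mistaken for arrested ones.
4. Keep the plates together at 20 °C with ample food, because temperature and starvation both alter development.
5. Inspect daily for four days, moving the original animals away from their offspring once laying starts. Otherwise, new larvae will inflate the arrest count.
6. Record the stage each animal reaches and the appearance of adult gonads. Growth and organ formation are separate traits.
7. Divide arrested animals by all animals scored, and abnormal adults by all adults scored. Present the empty-vector values alongside to show the background rate.

As with any feeding experiment, describe the outcome as the effect of a knockdown begun at the first larval stage. If the controls are healthy and the treated worms mature with malformed gonads, report that result as planned.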